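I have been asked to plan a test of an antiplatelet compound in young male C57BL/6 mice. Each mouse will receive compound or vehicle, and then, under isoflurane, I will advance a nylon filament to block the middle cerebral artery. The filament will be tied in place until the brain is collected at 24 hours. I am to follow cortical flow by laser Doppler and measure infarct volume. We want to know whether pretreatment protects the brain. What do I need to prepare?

An antiplatelet drug in a filament model makes me think first about the controls. When bare nylon comes out after an hour, cortical flow climbs back to about 85% of baseline without help, so a useful drug can seem to do nothing for reflow. In that experiment I would coat the filament with collagen, which holds recovery to around a third of baseline.

But my filament stays tied in until I collect the brain. There is no withdrawal, so there is no recovery after withdrawal to conceal a benefit. Coating has nothing to fix here, and our ordinary filament will do.

That leaves the usual preparation.

1. I will assign mice randomly to compound or vehicle and have a colleague code the syringes. I will also write down the exclusion rules before the first operation.
2. I will prepare standard heat-blunted 6-0 nylon filaments and compare the tips under the microscope, so that both groups get the same obstruction.
3. After dosing, I will anesthetize each mouse, keep its temperature steady, fix the Doppler probe over the artery's territory and take a baseline.
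4. I will advance the filament, confirm that flow falls below 20% of baseline, and secure it. I will keep recording long enough to see that the block is stable.
5. I will provide the analgesia, fluids and monitoring in our approved protocol, apply its humane endpoints, and log every death or exclusion.
6. At 24 hours I will collect the brains, look for bleeding, and measure infarcts with a correction for swelling before the code is broken.

The difference in infarct volume will tell me whether pretreatment protects tissue while the artery remains blocked, which is what I was asked. I will go ahead with standard filaments.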